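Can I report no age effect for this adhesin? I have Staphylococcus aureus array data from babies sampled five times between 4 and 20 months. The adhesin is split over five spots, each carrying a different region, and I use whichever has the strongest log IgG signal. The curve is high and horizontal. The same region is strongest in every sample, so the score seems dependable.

Not yet. A region that plateaus or saturates early wins every time, so a consistent winner cannot tell you whether the other four are changing.

Check whether the regions move together by correlating each pair over time within each baby, averaging across pairs and babies, and plotting all five against age. If the strongest is flat while others climb, add all five log signals and divide by five. Keep the strongest in, since it may be the largest real response. Averaging only reduces the masking, so show the separate curves if the mean barely moves.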